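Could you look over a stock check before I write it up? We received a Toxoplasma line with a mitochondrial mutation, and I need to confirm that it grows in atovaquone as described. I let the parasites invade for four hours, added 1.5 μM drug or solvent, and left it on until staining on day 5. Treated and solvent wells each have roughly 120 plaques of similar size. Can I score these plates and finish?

Your treated plaques are already plentiful and normal in size on day 5, so go ahead and score them. Incubation to about day 12 is needed when parasites survive atovaquone but grow so slowly that their wells look empty, as can happen with impaired mitochondrial DNA repair. Your line shows no such delay, and waiting would only risk merged plaques. Count both sets under a stereomicroscope, calculate 100 × treated plaques / solvent plaques, and report the concentration and fixation day. Such prompt growth is consistent with resistance at this dose.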